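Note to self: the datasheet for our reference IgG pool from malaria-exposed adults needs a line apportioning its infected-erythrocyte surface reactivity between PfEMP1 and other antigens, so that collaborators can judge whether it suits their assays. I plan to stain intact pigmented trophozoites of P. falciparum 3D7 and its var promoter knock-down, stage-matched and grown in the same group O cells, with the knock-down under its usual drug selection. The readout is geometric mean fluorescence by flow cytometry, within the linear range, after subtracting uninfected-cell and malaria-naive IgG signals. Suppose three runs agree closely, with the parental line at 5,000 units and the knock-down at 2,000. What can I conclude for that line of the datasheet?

The drop from 5,000 to 2,000 units is 60%, and the tempting entry is 60% PfEMP1 and 40% other antigens. That split requires the knock-down to have lost all its surface PfEMP1 while keeping everything else.

Several possible distortions are already covered. Stage matching limits differences in antigen display with parasite age, and shared group O cells remove donor variation. The subtractions deal with ordinary red-cell and nonspecific binding, while linear detection makes the ratio meaningful. Three close runs make chance an unlikely explanation, although they would reproduce any built-in bias.

Only the knock-down has been transfected and kept under drug, so its other surface antigens or knobs could have shifted. Still, it is resistant and reaches the same stage, which makes general drug damage an unconvincing explanation for so large a drop. Withdrawing the drug to match the cultures would be counterproductive, because selection keeps the introduced var promoter active and thereby keeps the native genes quiet.

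That mechanism exposes the larger difficulty. The native var genes are still intact, and their silencing need not be complete. Any PfEMP1 that reaches the surface will bind this pool and be counted among the 2,000 units. If, purely for illustration, a quarter of the parental PfEMP1 signal remained, PfEMP1 would account for 4,000 of the original units, or 80%. If none remained, it would account for 60%. Your readings fit both equally well, so they do not measure the share belonging to other antigens. A collaborator choosing the pool for RIFIN or STEVOR work could be misled by a promised 40%.

I would write, “Surface IgG binding to 3D7 trophozoite-infected erythrocytes was 60% lower after var knock-down (three runs), suggesting that most reactivity depends on PfEMP1; the remaining signal is unassigned and may include residual PfEMP1.” Keep the statement specific to this 3D7 culture, since other lines display different variants. I am confident in the measured reduction and fairly confident that PfEMP1 is the main target, with 60% more likely to understate its share than to overstate it.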